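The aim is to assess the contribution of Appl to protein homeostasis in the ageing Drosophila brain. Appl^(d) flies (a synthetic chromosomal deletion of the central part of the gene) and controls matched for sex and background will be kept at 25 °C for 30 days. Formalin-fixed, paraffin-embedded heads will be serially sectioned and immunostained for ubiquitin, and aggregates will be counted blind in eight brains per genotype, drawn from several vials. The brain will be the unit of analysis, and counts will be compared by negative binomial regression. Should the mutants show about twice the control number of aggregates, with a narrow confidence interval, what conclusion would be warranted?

Let us start with what is being compared. We have flies of the same age, sex and background, sampled across vials, with one count per brain. A twofold difference with a narrow interval is then a solid difference between genotypes, and we need to ask whether it could mean something other than a consequence of losing Appl.

One possibility is the chromosome itself. A synthetic deletion can carry linked changes that background matching does not remove. To mislead us, though, such a change would have to account for most of a doubling in brain aggregates. This is an established null allele that removes the centre of a gene expressed in neurons, so Appl loss is much the likelier cause. Rescue or an independent allele would strengthen the attribution, but nothing here points to another culprit.

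We might also wonder whether sectioning inflates the count. Larger deposits can appear in adjacent sections, and differences in brain volume could alter the total. Yet doubling the count that way would require a gross change in deposit size or anatomy, which we should see in serial sections. Fixation and staining background apply to both genotypes and are unlikely to create such a difference.

Finally, ubiquitin staining shows what has accumulated at the moment we look. It cannot separate greater production of damaged protein from slower clearance, and one age cannot tell us when the excess arose. That limits the mechanism we can claim, while leaving the finding intact.

We can conclude that Appl-deficient flies have about twice as many ubiquitin-positive brain aggregates at 30 days, supporting a role for Appl in maintaining protein homeostasis in the ageing brain. We should report the count ratio and its interval. Claiming faster accumulation with age would need a young cohort, and blaming autophagy or the proteasome would need direct assays.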